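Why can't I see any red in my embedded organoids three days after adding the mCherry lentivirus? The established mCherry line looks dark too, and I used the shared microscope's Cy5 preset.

The Cy5 preset is almost certainly the reason. It excites at around 630 to 650 nm and collects far-red light, whereas mCherry excites best at 587 nm and emits at about 610 nm. Your established line being dark too points to the imaging, so you can't judge the transduction yet.

Switch to an mCherry or Texas Red preset, or try TRITC or RFP if those are all you have. On a confocal, use the 561 or 594 nm laser and collect at roughly 605 to 660 nm. Set the focus and exposure on the established line, then view your new organoids beside untransduced ones, since dead cells and luminal debris can glow red. New transductions are often dimmer, so try a longer exposure too. If the established line stays dark, check the shutter, light source and camera path with the facility manager.

If the control lights up but the new organoids don't, look again at days five to seven. If they're still dark and you added virus over intact domes, it probably didn't get through the gel. Release the organoids, break them into small clusters, and incubate them with virus for four to six hours with 10 µM Y-27632 before embedding again. A HEK293T well alongside will confirm that the virus is active.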